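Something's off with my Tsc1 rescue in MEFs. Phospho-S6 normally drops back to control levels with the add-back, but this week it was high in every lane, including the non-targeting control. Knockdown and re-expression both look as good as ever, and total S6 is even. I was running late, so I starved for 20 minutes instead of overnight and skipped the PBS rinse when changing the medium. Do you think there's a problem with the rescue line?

No, the rescue line is very probably fine, and the shortened starvation is the likely cause. Your non-targeting control was high too, which points to something shared by every dish, and knockdown and re-expression are unchanged. Twenty minutes is too short for phospho-S6 to fall reliably, and without the rinse, leftover serum keeps signalling to mTORC1. Fresh medium also supplies amino acids, which stimulate it further. Tsc1 loss shows up as a failure to switch off, so you can't see a rescue when the control is still on.

I'd repeat it with the same cells:

1. Plate control, knockdown and rescue cells to be about 70 to 80% confluent at harvest.
2. Rinse twice with warm PBS, add serum-free medium, and starve for your usual overnight period, around 16 hours.
3. Harvest without another medium change. Put the dishes on ice, rinse with cold PBS, and lyse promptly with fresh phosphatase inhibitors.
4. Include an unstarved control dish, plus a knockdown dish given 20 to 100 nM rapamycin for the last hour, to show the top and bottom of the range.
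5. Run a lysate from an earlier good experiment on the same gel if you have one. Add phospho-S6K (Thr389) if you can, as it is the more direct mTORC1 readout.

You should see low phospho-S6 in the starved control and rescue, with the knockdown staying high. If the control is still high but rapamycin clears the signal, make up fresh starvation medium and check that no serum or insulin went in. If the old lysate also looks wrong, check the antibody and exposure. Only if the control drops and the rescue stays high would I suspect the line and thaw an earlier vial.

Record this week's blot as an incomplete starvation rather than a failed rescue. When you're next running late, rinse the cells, leave them starving overnight and harvest in the morning.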